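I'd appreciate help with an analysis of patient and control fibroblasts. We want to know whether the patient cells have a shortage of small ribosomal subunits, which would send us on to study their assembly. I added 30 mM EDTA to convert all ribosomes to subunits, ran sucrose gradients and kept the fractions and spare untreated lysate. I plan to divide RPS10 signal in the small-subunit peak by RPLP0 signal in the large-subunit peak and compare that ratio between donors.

Measure that ratio with rRNA, because your protein ratio could mostly reflect what EDTA removed. Your dose apparently leaves next to no RPS10 on human small subunits, so even healthy cells could seem to lack them. Partial loss of RPLP0 distorts the denominator too.

First, analyze RNA across each gradient and define the peaks by 18S and 28S, allowing for slower sedimentation after EDTA. Make sure both RNAs are undegraded and that no polysome or 80S peak remains. Then sum 18S over the small-subunit peak and divide by 28S summed over the large-subunit peak, adjusting for the share of each fraction assayed. Compare this value between donors using independent cultures.

RPS10 loss has not been established broadly across cell types, so check it in your fibroblasts. Run the spare lysate without EDTA, and blot all fractions from both conditions next to input. After treatment, look for full-length RPS10 in the uppermost fractions, where 18S is absent.

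A reproducibly lower rRNA ratio in the patient cells would justify the assembly work. A faint RPS10 band in the treated peak would not.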